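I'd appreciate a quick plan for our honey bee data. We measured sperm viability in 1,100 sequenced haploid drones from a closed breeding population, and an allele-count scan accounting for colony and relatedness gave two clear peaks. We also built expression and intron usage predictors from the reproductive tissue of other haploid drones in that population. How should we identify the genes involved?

Go ahead with the scan you have. In diploid males, fertility alleles can be masked in heterozygotes, which is when recessive statistics are worth passing to the gene analyses. Your drones carry one allele per locus, so nothing is masked and recoding would repeat the same test.

Match the effect alleles and genotype scale across datasets, then run S-PrediXcan with your full statistics, applying Bonferroni correction to genes and intron clusters separately. Run coloc.abf at both peaks, require PP.H4 above 0.8, and check that conditioning on each best colocalized variant removes its peak.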